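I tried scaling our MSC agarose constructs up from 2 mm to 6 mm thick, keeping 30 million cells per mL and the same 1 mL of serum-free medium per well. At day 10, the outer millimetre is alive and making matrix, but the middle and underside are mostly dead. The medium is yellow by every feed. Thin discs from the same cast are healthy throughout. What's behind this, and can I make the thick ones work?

The cells are almost certainly starving. You tripled the cell number without adding medium, and tripled the distance to the centre. The outer cells take the glucose and oxygen first while lactate builds up, hence the yellow medium, and the plate blocks supply from below. Healthy thin discs from the same cast clear the cells and the casting.

You can improve this a lot, though a solid 6 mm gel at that density is hard to sustain in static culture. I'd recast with the first three changes together:

- Give at least 1 mL of medium per million cells. A construct 6 mm wide and 6 mm thick holds about 5 million, so use 5 to 10 mL of high-glucose medium, changed every two days, or daily if it yellows.
- Raise the gels on mesh and use an orbital shaker at around 50 rpm, so every face is fed. Keep them covered by only a few millimetres of medium.
- Add 1 mm channels about 2 mm apart, by casting around pins or using a biopsy punch. Your living rim suggests cells need to be within about 1 mm of a surface. Check weekly, as channels can fill with matrix.
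- If the core still dies, drop to 10 to 15 million cells/mL, accepting slower matrix accumulation.

For the next run, compare solid and channelled gels under the improved feeding, with thin discs as controls. Do live/dead on days 1, 4 and 10, cutting through the centre before staining so dye penetration doesn't mislead you. Measure glucose in the spent medium too. If it falls below about half its starting level, feed more. If it stays high and the core dies, transport within the gel is the limit.

If you can't have channels, grow 2 mm layers for two to three weeks and stack them with fibrin, though the interfaces will be weaker. The existing dead cores won't recover, so section those gels to measure the viable depth and set your channel spacing.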